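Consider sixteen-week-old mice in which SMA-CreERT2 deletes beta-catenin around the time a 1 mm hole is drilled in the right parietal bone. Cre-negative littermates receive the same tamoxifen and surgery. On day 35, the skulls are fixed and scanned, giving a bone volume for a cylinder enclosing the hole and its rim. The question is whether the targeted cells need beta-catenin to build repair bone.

The telling detail is the driver, which reaches the outer periosteum and leading edge but few dural cells.

Write the scanned volume as V = B + O + E + D, where B is old bone and the other terms are outer, edge and dural new bone. Their shares of new bone are approximately 0.1, 0.3 and 0.6. These shares rest on limited evidence, so check them in your controls.

If deletion removes fractions o, e and d, then:

Fractional loss of V = (1 − B/V) × (0.1o + 0.3e + 0.6d).

With d near zero, the heaviest term disappears. Supposing o = e = 0.6 and B/V = 0.7, a 60% local loss registers as about 7%. Cropping to the hole would discard surface growth.

The remedy is to measure O, E and D individually. On central sagittal sections with fixed flanks of at least 0.5 mm, follow the cement line and trace new bone above, beyond and beneath the old plate. Average per mouse and compare genotypes by site. Prespecify as primary those sites labeled in injured reporters on the same tamoxifen schedule. This estimates o and e undiluted.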